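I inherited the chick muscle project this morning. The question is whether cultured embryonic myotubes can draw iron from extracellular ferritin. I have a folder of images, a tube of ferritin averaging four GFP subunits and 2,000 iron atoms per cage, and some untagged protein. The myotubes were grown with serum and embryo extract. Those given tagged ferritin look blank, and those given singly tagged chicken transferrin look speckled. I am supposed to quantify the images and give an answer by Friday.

What would success have looked like? Four tags divided by 2,000 atoms is 1:500, and the transferrin is 1:2. Equal iron delivery could therefore look 250 times dimmer, even assuming GFP leaves binding alone. Measuring these pictures more carefully won't settle it.

I need myotubes that are short of iron but otherwise competent, so that delivery changes something. I'll chelate gently, wash well, and confirm that transferrin receptor transcript rises while transferrin uptake and recycling persist. If the transcript barely responds in these cells, I need another iron marker first.

Serum and embryo extract both bring transferrin, so both must go during the test. I'll compare untagged loaded ferritin with empty cages, heat-denatured cages, an equal amount of free iron, and plain medium. Iron-saturated chicken transferrin will show me what recovery looks like and whether to sample at one day or two.

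If the transcript falls with intact loaded ferritin and the alternatives can't reproduce that, I have indirect evidence of supply to starved cells, with the route unknown. On Friday I'll say that the images leave the question open.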